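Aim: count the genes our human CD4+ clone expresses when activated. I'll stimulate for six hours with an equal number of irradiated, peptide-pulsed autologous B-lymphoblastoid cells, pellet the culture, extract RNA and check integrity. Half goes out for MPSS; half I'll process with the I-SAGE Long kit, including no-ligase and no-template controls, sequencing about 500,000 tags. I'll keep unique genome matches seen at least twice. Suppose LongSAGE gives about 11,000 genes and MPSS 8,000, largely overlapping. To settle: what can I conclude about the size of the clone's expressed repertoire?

Let's follow the RNA from the culture. We start with two cell types in equal numbers and pellet both. Irradiation stops the lymphoblastoid cells dividing, but it doesn't clear their RNA or stop transcription within six hours. The clone might kill some, but we'd need nearly all their RNA gone to ignore it. These are large, RNA-rich cells, so roughly half the extract or more could be theirs.

Next we make tags and map them. The cells are autologous, so sequence can't tell us which cell a human tag came from. B-cell genes will easily pass our two-count threshold, while the integrity check and blank reactions look fine. Both platforms receive the same mixture, so their overlap doesn't help. Many genes are shared between the cell types, but the extra ones could plausibly number from hundreds to a couple of thousand.

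We also lose genes along the way. Transcripts without an anchoring site or unique tag drop out, and two counts in 500,000 means four per million, roughly a copy per cell before dilution by B-cell RNA. Rare T-cell transcripts will therefore often be missed, and we can't assume the gains and losses cancel.

We can conclude that about 11,000 genes were detected in the co-culture by LongSAGE and 8,000 by MPSS. Neither is the clone's repertoire, or even a secure lower bound. We should activate with anti-CD3/CD28 beads, or sort the T cells before extraction, excluding conjugates, and check CD19 and CD79A transcripts for carryover. Subtracting a B-cell-only list would wrongly remove shared genes.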